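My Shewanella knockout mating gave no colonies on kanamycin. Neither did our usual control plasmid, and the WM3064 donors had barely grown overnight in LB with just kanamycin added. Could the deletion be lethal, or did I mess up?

It looks like the medium was missing diaminopimelic acid (DAP). WM3064 cannot build its cell wall without it, and LB supplies none, so you had almost no viable donors. That explains the control failing too, and it is an easy omission to fix. Nothing here suggests lethality, which normally shows up later as only wild-type colonies after counterselection.

For the repeat, I would do the following:

- Restreak both donors from frozen stocks on LB with 300 µM DAP and 50 µg/ml kanamycin, then grow them in the same medium at 37 °C. Grow Shewanella in plain LB at 30 °C, assuming it is MR-1 or similar.
- Gently wash 1 ml of donor twice in LB with DAP, since leftover kanamycin harms the recipient. Mix with about 0.5 ml of recipient, pellet and resuspend in 50 µl.
- Spot onto LB agar with DAP and no antibiotic, and leave at 30 °C for six hours to overnight.
- Scrape up the spot, wash away the DAP, and plate on LB with 50 µg/ml kanamycin and no DAP, which eliminates the donor. Plate both a tenth and the concentrated remainder, because integration is infrequent, and allow two days.

Set up a donor tube without DAP alongside. Growth only in the supplemented tube confirms the diagnosis by morning. If neither grows, try fresh DAP and a culture with DAP but no kanamycin, which separates a bad supplement from a plasmid or antibiotic problem. Include donor-only and recipient-only selection plates, both of which should stay blank.

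If the control then works but the knockout does not, verify the construct, check that the arms are about 500 to 1,000 bp, and scale up the mating. A replicating control will normally give far more colonies than a suicide plasmid.

DAP at 300 µM is about 57 µg/ml. Keep a filter-sterilized 30 mM stock, and write "needs DAP" on the donor's freezer box.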